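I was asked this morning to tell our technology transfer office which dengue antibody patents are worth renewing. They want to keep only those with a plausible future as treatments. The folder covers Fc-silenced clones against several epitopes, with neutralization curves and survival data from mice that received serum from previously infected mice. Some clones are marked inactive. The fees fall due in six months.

A lapsed patent is hard to recover, so I need to know what "inactive" means. Here it means unable to overcome enhancement by mouse antibodies. Human sera contain a different mix, against which those clones might protect. I can't settle this from neutralization, which compares poorly across epitopes.

I'll request at least two convalescent human sera from primary infections with serotypes different from our challenge virus. For each, I need the peak enhancing dilution on K562 cells, then percent infection with serum plus clone divided by percent infection with serum alone. A ratio under roughly 0.5 at 1,000 ng/mL would encourage me, although that cutoff is too weakly supported to surrender a patent over.

The deciding experiment is survival with those same sera, after piloting their doses. I'll include every clone, plus nonbinding, protective, and nonimmune-serum controls, and see whether the ratios agree.

I'll recommend lapsing only clones that fail across donors. My memo must also say that human serum could just be a gentler test, and that mouse survival doesn't establish clinical benefit.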